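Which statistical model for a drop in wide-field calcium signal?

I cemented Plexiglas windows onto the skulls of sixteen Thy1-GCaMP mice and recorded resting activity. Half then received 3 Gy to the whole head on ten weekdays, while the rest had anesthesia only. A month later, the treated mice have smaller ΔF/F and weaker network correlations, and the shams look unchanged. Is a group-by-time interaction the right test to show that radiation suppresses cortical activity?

Best answer: That interaction cannot tell you whether the cortex changed or the window did. An X-ray course like yours can spoil the optical quality of a cemented Plexiglas window. Only your treated mice at follow-up had exposed windows, so any damage lands in exactly the term you want to test.

Normalization won't rescue you. You measure aΔF/(aF₀ + B), with transmission a and background B. Simple dimming cancels only when background is negligible, blur reduces amplitude, and poorer signal-to-noise drags correlations toward zero.

Repeat with radiation first and surgery second. Randomize age-matched mice to X-rays or sham anesthesia, implant everyone about 7–14 days after the final fraction (a practical guess), and compare groups around days 28, 56, and 84. The unirradiated cohort replaces your baseline. Alternatively, confirm the loss with electrophysiology.

Your effect may still be partly or largely real, as the window problem is thinly documented and its size is unknown. Inspect your raw brightness, reflectance, and vessel sharpness. Uniform loss across frequencies suggests optics, while selective loss above the noise floor favors biology.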